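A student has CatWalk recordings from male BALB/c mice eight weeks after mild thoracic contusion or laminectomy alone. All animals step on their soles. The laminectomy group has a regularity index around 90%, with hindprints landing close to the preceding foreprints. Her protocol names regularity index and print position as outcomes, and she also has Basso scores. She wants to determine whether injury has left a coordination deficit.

**1. Look at the controls first. Do they leave room to detect worsening?**

Yes. These shams step in an orderly sequence and place their paws closely, so injury has room to lower regularity and increase print position. She should keep both planned outcomes, which are reasonable choices for BALB/c mice.

**2. When would she need different outcomes?**

She would need them if uninjured animals already looked impaired. That happens in A/J mice, whose regularity sits near 50% and whose paw placement is abnormal without any lesion. A mild contusion can disappear against that background, making girdle support, the time on only the forepaws or only the hindpaws, a better candidate. Her controls show no such background.

**3. How should she finish the analysis?**

She should average at least three uninterrupted crossings per mouse and compare injured animals with their concurrent shams using two-sided tests. She should then check the influence of speed and the agreement with Basso scores. Lower regularity or greater print distance can be read in the ordinary way, as impaired coordination.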